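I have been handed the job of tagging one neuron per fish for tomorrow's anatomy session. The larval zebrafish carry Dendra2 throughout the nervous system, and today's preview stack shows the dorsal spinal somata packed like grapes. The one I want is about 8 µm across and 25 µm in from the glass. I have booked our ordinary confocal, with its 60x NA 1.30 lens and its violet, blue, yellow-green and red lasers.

Most people would reach for 405 nm, but I would redden the somata over and under mine as well. I need primed conversion, which requires no special beam optics with this lens. I will run 473 nm at 3 µW alongside 635 nm at 1.5 mW, measured at the sample, sweeping a 4 µm circle inside the cell at maximum speed for up to a minute. That should restrict conversion to about one soma's thickness. Since that estimate rests on gels, I will reslice a stack before trusting my label.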